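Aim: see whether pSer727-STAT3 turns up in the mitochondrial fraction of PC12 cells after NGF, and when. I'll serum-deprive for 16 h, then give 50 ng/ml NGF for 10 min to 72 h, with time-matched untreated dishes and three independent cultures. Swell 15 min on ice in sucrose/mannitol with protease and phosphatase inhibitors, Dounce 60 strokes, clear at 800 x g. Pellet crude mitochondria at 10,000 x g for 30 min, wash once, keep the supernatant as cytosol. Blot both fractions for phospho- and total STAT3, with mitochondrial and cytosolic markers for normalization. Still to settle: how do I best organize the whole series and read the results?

Differential centrifugation sorts by size and density. The 800 x g spin removes nuclei and unbroken cells, and the 10,000 x g spin collects mitochondria with some other membranes, leaving soluble STAT3 in the supernatant.

Most STAT3 is cytosolic, so could trapped supernatant explain a band in the pellet? As a rough estimate, a pellet retains 1–2% of the liquid, and one resuspension wash cuts that at least tenfold, to around 0.1–0.2% or less. That is small beside a mitochondrial pool of even a few percent. The cytosolic marker also measures carryover in every sample: a pellet-to-cytosol ratio for pSer727 well above the marker's ratio cannot be explained by trapped cytosol. The planned fractionation is adequate for this aim.

Use 0, 10 and 30 min, then 1, 6, 24 and 72 h, with an untreated partner at each time. The late partners matter because prolonged serum deprivation itself stresses PC12 cells. Run each independent culture as a complete series, fractionating each treated and untreated pair together, fresh and cold, with identical strokes and wash volumes.

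Load equal protein within each fraction and record what share of the fraction each lane represents. Keep paired samples on the same gel, with a pooled reference to link gels. Probe both fractions for pSer727, total STAT3 and both markers, using unsaturated exposures.

Normalize pellet signals to the mitochondrial marker and supernatant signals to the cytosolic marker. Plot pSer727, total STAT3 and their ratio as NGF over time-matched control, showing all three cultures.

More pSer727 with steady total STAT3 in the pellet suggests phosphorylation of a resident pool, while a rise in both suggests recruitment. An early response, within tens of minutes, is plausible because NGF activates ERK quickly. Report the first reproducible increase, the peak and the duration of pSer727-STAT3 in the mitochondrial fraction.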